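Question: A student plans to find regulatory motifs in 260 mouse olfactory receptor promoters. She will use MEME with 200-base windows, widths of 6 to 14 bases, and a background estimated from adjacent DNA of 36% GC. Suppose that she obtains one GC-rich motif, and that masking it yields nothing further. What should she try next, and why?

Model answer: Both attempts use a null model that shares the data's unusual composition. Such a model treats real patterns of that composition as commonplace, so slight enrichment is lost in a search over all possibilities.

Here, AT-rich sites such as homeodomain motifs are being scored against AT-rich DNA. Masking removes a competitor but leaves that expectation intact. Stopping now would wrongly suggest that nothing else is there.

She should repeat the search with a background from all mouse promoters, which can reveal these sites, and pool the results of both runs. New candidates might merely reflect composition, so she should then apply three tests, corrected for motif number. These compare site counts with 10,000 dinucleotide-preserving shuffles, proximal counts with an equal upstream window, and conservation within sites with that of other promoter bases. Motifs passing all three take priority, but she should plot positions before rejecting the rest.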